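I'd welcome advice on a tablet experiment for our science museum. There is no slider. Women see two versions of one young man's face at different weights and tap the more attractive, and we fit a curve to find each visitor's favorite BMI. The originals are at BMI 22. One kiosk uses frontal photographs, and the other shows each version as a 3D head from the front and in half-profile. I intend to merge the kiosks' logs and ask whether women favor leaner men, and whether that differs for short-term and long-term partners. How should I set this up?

Each tap arises from a judgment of two faces as displayed, so a fitted peak reflects the display just as a slider setting does. Two-view 3D tends to put men's preferred weight about one and a half BMI units above frontal photographs. Merged logs could therefore suggest a general taste for leanness produced by one kiosk.

1. Predict each kiosk from data in its own format, even if other raters supplied them. Raters and prototype faces usually matter little. With only photographic data, add about 1.4 for 3D and expect that slimming may disappear.

2. Make separate fat and muscle continua, since BMI mixes them. Rank faces on each component, controlling for age, height and the other component, and average about ten at each extreme. Use new shape = original + (desired BMI change / BMI gap between prototypes) × (high prototype − low prototype). Draw pairs from fifteen steps covering ±4 units.

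3. Most importantly, give every visitor both formats in randomized blocks. Fit her peak in each, subtract the photographic peak from the 3D peak, and average across visitors. Add front-only 3D if you want to distinguish viewpoint from rendering.

4. Compare each format's peaks with 22 before merging anything.

5. Contrast short-term and long-term choices within format, then test the interaction with format. Expect perhaps half a unit more muscle for short-term partners and little change in fat. That contrast can hold even when absolute peaks differ.

6. Check peaks near the center. Random tapping gives a flat curve with a meaningless peak, so inspect the choices and confirm that visitors can tell the versions apart.

Treat 1.4 as a first guess, as it comes from slider judgments of a narrow range of young white men's faces. Its cause is unknown, and neither display has been shown to reflect real-life preferences better.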